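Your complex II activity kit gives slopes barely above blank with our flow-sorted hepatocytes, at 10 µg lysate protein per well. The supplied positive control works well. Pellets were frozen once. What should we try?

The likeliest problem is too little active enzyme in the lysate, since the positive control shows the reagents work. Try 10, 25 and 50 µg per well, within the protocol's range, with a 10 mM malonate control to confirm specificity. Wash cells in protein-free PBS first, because BSA or serum from sorting inflates protein readings.

Extraction is the next suspect. Keep samples on ice, follow the specified detergent-to-protein ratio, and check that you aren't spinning out intact mitochondria. If the format allows, preincubate with succinate for 10 minutes at 37 °C to relieve oxaloacetate inhibition.

One freeze at −80 °C is normally fine. Run unsorted hepatocytes alongside: if only those work, sort with a larger nozzle at lower pressure. If both are low, try a mitochondria-enriched fraction.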